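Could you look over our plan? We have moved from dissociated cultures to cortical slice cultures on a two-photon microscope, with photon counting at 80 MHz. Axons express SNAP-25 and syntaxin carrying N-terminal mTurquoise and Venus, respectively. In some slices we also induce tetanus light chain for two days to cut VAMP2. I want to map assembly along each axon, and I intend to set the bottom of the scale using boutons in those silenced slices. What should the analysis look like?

The protein you are cutting carries neither tag. SNAP-25 and syntaxin remain intact and can associate without forming a fusion-competent complex. Silencing clears post-fusion cis complexes, so shafts fade, but expect boutons to remain hotspots with a little over a tenth of donor bound. Setting zero there would understate bouton binding by that much, whichever microscope you use.

1. Set the bottom of the scale with donor-only slices.
2. Fit two exponentials, near 0.5 and 3.5 ns. Unless your software models incomplete decay, multiply each amplitude by 1 − exp(−T/τ), where τ is its lifetime and T is 12.5 ns. The bound fraction, A1, is the corrected fast amplitude divided by the corrected sum.
3. Calibrate Venus by immunostaining and compare axons at near-endogenous levels, because A1 rises roughly linearly with acceptor.
4. In untreated axons, calculate A1(bouton) − A1(adjacent shaft). Cis complexes are about equally abundant in both, so this estimates the trans pool, typically 10–14%. The shaft region must lack docked vesicles, and cis complexes must have equilibrated.
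5. Cross-check with C-terminally tagged syntaxin and VAMP2, which report only cis complexes. Boutons and shafts should match, and total minus cis should agree with step 4.
6. Use the step 4 value as your rough prediction for silenced boutons. Their signal says nothing about readiness to release.
7. Before blaming hotspots on incomplete cleavage, stain for intact VAMP2 and confirm that shaft FRET has gone. Check crowding with a syntaxin/syntaxin pair, which should show negligible binding.

The remaining signal probably reflects binary complexes promoted by the active zone, though that is inferred and tethering could contribute. Remeasure the percentages in your slices, and do not apply the prediction to acute block or to cleavage of a tagged partner.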